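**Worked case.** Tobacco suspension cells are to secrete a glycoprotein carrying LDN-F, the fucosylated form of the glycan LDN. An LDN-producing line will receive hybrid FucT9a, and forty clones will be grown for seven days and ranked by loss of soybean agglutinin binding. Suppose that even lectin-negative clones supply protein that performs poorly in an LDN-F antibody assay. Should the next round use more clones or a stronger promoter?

Both options keep a score that equates an overall change with one of its possible sources. Any other source then gets counted as success. Yeast microscopists face this when they estimate DNA trimming from all the staining for a DNA-binding protein, RPA. Clumps of unknown nature stain too, even in cells that cannot trim.

Here the score combines antennae whose GalNAc is masked by fucose with antennae that have no GalNAc. A clone rich in the second kind would rank highly, and another round could simply select it again.

In Nicotiana benthamiana, hybrid FucT9a abolishes lectin binding while making limited LDN-F and much fucosylated terminal GlcNAc. Schistosome FucTD and FucTE suppress binding too, but yield mainly LDN-F with none of that side product detectable. The same difference is only a suspicion in suspension cells, so test all three enzymes beside a control without added fucosyltransferase. Blot for LDN-F, then record mass spectra of PNGase A-released glycans before and after combined β-N-acetylglucosaminidase and β-N-acetylhexosaminidase digestion. Control antennae should disappear. A resistant peak 203 Da below single-antenna LDN-F indicates the side product. Choose the enzyme from these spectra before screening further clones.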